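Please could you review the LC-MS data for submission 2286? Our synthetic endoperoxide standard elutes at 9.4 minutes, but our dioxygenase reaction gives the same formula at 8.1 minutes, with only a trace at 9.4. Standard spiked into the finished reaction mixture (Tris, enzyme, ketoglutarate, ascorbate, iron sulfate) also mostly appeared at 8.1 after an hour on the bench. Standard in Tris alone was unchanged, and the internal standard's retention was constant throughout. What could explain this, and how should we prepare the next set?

Most likely, the added iron is isomerising your endoperoxide, so the enzyme may well be making the right product. I'm going from your description rather than the raw files, but the spike shows that the mixture converts authentic material, and your controls exclude Tris and retention drift. Free Fe(II) cleaves peroxide bonds to give rearranged products of the same formula, and ascorbate keeps regenerating it. Less likely, the enzyme itself catalyses the rearrangement.

To distinguish these, incubate the standard for an hour with iron and ascorbate, with the complete mixture minus enzyme, with the complete mixture, and with that mixture after adding EDTA. Conversion without enzyme implicates free iron, while conversion only with enzyme points to catalysis.

For the next set, leave out the iron sulfate, since enzyme purified without chelators may carry enough iron of its own. Run your current recipe alongside for comparison. If the enzyme is inactive without added iron, load it with iron and desalt it, or titrate up to roughly one equivalent per enzyme, judging by the 9.4 minute peak rather than substrate consumption. If the isomer persists, reduce ascorbate to 0.1 to 0.5 mM.

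Sample at 2, 5, 15 and 30 minutes, and later if turnover is slow, extracting immediately into cold ethyl acetate without acid. Don't rely on EDTA alone or an acetonitrile crash, since either can leave reactive iron with the product, and no quench undoes earlier rearrangement. Evaporate without heat, redissolve in acetonitrile, keep at 4 °C and inject the same day.

Include a standard spiked just before extraction to check recovery. If it survives but even early samples without added iron give only the 8.1 minute peak, isolate that compound for NMR, as it may be the true enzymatic product.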